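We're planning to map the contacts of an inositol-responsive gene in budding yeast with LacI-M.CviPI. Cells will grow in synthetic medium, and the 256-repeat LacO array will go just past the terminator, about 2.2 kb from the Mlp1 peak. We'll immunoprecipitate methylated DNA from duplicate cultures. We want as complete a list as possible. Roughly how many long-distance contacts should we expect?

The number depends on how freely your labelling device can roam, and yours will be next to a spot that is pinned down. Permanent marks build up into a history of everywhere such a device has been. If it is pinned closely, that history probably covers very little territory.

In your design the pin is the nuclear pore attachment marked by Mlp1, and only 2.2 kb separates it from the enzyme's platform. Expect perhaps ten to thirty distant contacts, where a better position might give a hundred or more. Methylation around the array should still look excellent, so nothing would warn you that the list was incomplete.

For a full survey, avoid the first 3 kb or so beside a pore site, where counts run several-fold to over tenfold below those at 6–9 kb. Go back to the Mlp1 profile, measure from each possible insertion to the closest peak on both sides, and pick one at about 7–9 kb. That range is a practical choice, and local context may shift the yield. Keep the terminator site only if you also want a shortlist of the closest partners.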